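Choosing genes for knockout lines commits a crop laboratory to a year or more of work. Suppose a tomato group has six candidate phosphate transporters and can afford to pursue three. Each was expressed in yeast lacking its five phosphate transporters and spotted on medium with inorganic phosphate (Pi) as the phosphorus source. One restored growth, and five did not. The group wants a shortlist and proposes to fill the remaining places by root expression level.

Retest the five negatives on matched plates with and without 1 mM glycerol-3-phosphate (G3P) before allocating any places. The first screen detected only proteins able to satisfy the yeast's full phosphorus requirement. A shortlist built on it could omit real but weak transporters, whose contribution may become visible once G3P meets part of that requirement.

Raise the cells on 1 mM G3P, wash them, and starve them of phosphorus for four hours. Spot both series at 0, 0.1, 1 and 10 mM Pi, beside empty-vector, known-transporter and wild-type controls. Score G3P plates near day three, and allow the rest six days.

Then sort the genes by evidence. Those rescuing on Pi alone come first. Those with a Pi-dependent advantage over the empty vector only on G3P remain contenders. An equal advantage without Pi earns no credit.

Check contenders by liquid growth and phosphorus per dry mass, since plates and liquid can rank them differently. Activity in yeast justifies a place on the shortlist, but function in tomato must still be tested in tomato.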